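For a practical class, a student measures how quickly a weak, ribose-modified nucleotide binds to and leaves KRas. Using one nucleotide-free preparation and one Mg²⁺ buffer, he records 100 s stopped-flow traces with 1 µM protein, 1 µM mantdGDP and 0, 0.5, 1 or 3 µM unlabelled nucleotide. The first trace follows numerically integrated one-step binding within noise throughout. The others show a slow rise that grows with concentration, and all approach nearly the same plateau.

**Most people would first fit two competing binding reactions. Is that appropriate here?**

Yes, it is. That model can mislead when some KRas starts in a non-binding state and converts slowly, because the resulting rise gets assigned to the competitor. Such conversion would also appear without competitor. His zero-concentration trace uses the same preparation, lasts just as long and fits one-step binding, so no conversion step is needed.

**What, then, produces the slow rise?**

The unlabelled nucleotide captures some protein early, then dissociates and is replaced by the tightly binding probe. More competitor captures more protein, which enlarges the slow phase. The probe wins eventually, so the plateau scarcely changes.

**How should he obtain the constants?**

He should fit all four traces simultaneously to R + M ⇌ RM and R + C ⇌ RC, where R is KRas, M is probe and C is competitor. Fluorescence equals offset + scale × [RM]. He can start both on-rates at 5 µM⁻¹ s⁻¹ and hold koff,M at 10⁻⁴ s⁻¹. After inspecting the residuals, he reports kon,C, koff,C and Kd = koff,C/kon,C.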